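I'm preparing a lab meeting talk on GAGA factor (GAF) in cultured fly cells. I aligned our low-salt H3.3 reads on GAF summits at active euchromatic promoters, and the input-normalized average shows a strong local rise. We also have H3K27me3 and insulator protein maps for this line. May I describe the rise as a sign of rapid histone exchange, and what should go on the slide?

Yes, you may. H3.3 can mislead at certain H3K27me3 boundaries, notably those occupied by dCTCF, where it peaks while labeling of newly made histones dips. You aligned on GAF sites, and there the two measurements rise together, so the ordinary interpretation holds.

Show the mean normalized H3.3 profile around the summits, add a confidence band, and give the ratio of the peak to its flanks. Caption it as H3.3 enrichment consistent with elevated exchange at GAF sites on average. You do not need another experiment to make that point.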